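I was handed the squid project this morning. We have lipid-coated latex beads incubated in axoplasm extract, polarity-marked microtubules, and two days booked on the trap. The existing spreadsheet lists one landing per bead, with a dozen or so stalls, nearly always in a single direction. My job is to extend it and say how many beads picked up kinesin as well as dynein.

A quick tally would label beads as single-motor when their other motor might simply be facing away. Those dozen stalls all sample one orientation, so I have one trial per row. I will lift each bead, let it tumble with the laser off, catch it and land it on the same microtubule again. Clear stalls each way mean both motors. If directions split evenly and landings are independent, six active landings should miss under 5% of mixed beads. I need to measure how readily these squid preparations reverse.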